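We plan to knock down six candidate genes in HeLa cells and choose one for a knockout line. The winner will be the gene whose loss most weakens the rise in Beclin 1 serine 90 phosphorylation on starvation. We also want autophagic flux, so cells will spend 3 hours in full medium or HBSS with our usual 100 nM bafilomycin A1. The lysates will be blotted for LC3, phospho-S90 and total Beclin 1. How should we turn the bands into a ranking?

Bafilomycin A1 at 100 nM for 3 hours induces S90 phosphorylation in fully fed HeLa cells. The ranking has to be built around that fact.

Let R be phospho-S90 divided by total Beclin 1 in a lane. Fed cells with vehicle give a baseline B, and starved cells with vehicle give B + S, where S is the starvation response. Fed cells with bafilomycin give B + D, where D is the drug's contribution. Using that lane as the reference for the starved vehicle lane yields S − D, which understates the response.

Treating both samples with the drug doesn't guarantee that D cancels, because the two stimuli need not add. Nor can you assume that D is equal across knockdowns. MK2 and MK3 drive most of the starvation response, but the kinase behind the drug response is unidentified, so a knockdown could alter either signal or both. Only the vehicle pair isolates S, which leads to these steps.

1. For each knockdown and a non-targeting control, prepare fed and starved cultures, each with vehicle and with bafilomycin.
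2. Harvest them together, and blot each knockdown alongside control lysates within the linear range of detection.
3. Calculate S = R(starved, vehicle) − R(fed, vehicle). Use a difference, because the fed HeLa band is too faint to make a stable denominator.
4. Calculate the fraction retained as S(knockdown) / S(control), and average it over independent experiments.
5. Calculate flux separately in each medium as loading-normalized LC3-II with bafilomycin minus that with vehicle.

Suppose that S were 10 in the control and 6 in a knockdown, with D equal to 4 in both. The knockdown would retain 60% of the response, but the drug-treated reference would give 2/6, or about 33%.

Make the knockout line for the gene with the lowest fraction retained in the drug-free lanes.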